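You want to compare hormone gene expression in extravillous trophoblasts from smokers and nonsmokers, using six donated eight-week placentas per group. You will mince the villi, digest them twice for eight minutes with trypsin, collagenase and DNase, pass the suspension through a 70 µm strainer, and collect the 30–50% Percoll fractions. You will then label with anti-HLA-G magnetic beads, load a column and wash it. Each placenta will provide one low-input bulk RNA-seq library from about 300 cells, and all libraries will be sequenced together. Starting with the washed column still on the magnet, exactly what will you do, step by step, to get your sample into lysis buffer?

The labelled cells are held by the magnetic field, so you recover them by taking the column off the magnet and flushing it. It is tempting then to count the eluate and lyse a volume containing 300 cells. Before doing that, think about what else that volume would hold.

Villi are covered in syncytiotrophoblast, which breaks into fragments during mincing and digestion. Small fragments pass a 70 µm strainer, can enter the trophoblast Percoll fractions, and may stick to cells or lodge in the column. Washing removes most, but magnetic selection only enriches. A few stray blood or stromal cells would contribute little placental hormone RNA. Syncytium, however, is so rich in transcripts such as CGA and CGB that slight carryover could dominate the very genes you want, without appearing in your cell count.

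Both groups get the same preparation, but that does not make the contamination cancel. If smoking changes how readily syncytium fragments, carryover could look like hormone regulation. If carryover is equal, it could bury a real difference. Sequencing together limits batch effects, and matched gestational age and digestion limit other differences, but none of these reveals which material supplied a transcript in a bulk library. Fortunately, 300 cells are few enough to choose by eye.

Remove the column from the magnet, add cold buffer and plunge into a tube. Pellet gently, resuspend in cold PBS with BSA, and transfer to a dish. Under a microscope, micropipette 300 intact, single, mononuclear cells without attached debris. Rinse them through fresh drops, transfer in minimal volume into lysis buffer with RNase inhibitor, and freeze. Syncytial carryover is an unproven risk, but I'm fairly sure it justifies the picking and rinsing.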